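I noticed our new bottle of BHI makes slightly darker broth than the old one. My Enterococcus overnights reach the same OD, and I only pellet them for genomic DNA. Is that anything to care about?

No, that's fine for genomic DNA, so carry on with the new bottle. BHI is made from animal infusions and peptones whose colour varies between lots, and it also browns a little in the autoclave as glucose reacts with amino acids.

Your cultures reach the same OD and you discard the broth anyway, so I wouldn't expect any change in DNA yield or quality. Just blank the spectrophotometer with the batch you grew the cells in, since darker broth absorbs slightly more.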